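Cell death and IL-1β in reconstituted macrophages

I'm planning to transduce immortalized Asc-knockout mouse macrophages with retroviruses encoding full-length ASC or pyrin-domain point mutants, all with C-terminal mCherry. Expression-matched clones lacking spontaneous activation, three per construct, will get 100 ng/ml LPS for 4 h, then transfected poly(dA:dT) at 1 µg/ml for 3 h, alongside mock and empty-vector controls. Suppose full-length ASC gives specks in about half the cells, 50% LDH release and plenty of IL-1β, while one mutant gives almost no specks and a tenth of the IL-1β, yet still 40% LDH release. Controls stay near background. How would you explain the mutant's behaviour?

The mutant most likely still couples AIM2 to a small amount of caspase-1 activation, enough to kill the cell, but cannot build the large ASC assembly needed for efficient IL-1β processing.

ASC's pyrin domain both docks onto AIM2 and polymerizes into filaments, which condense into a speck and present many CARDs to procaspase-1. A mutation that impairs filament growth while sparing docking would leave small complexes, invisible as specks. The two outputs then diverge because death is a threshold event: cleaving a modest share of gasdermin D can open enough pores to cause lysis. Mature IL-1β output depends on how much precursor is cleaved before the cell dies, so it suffers far more when active caspase-1 is scarce.

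Could the LDH simply reflect toxicity from transfected DNA? If so, empty-vector cells given poly(dA:dT) would also lyse, yet the controls stay near background. The death therefore requires both the stimulus and the mutant ASC. Matched expression and agreement across three clones also make low protein levels or a clonal quirk unlikely.

The mutant thus separates the two functions, with speck formation amplifying cytokine maturation while being largely dispensable for lysis at three hours. To confirm the pathway, blot for cleaved gasdermin D and mature IL-1β, and check that removing caspase-1 or gasdermin D suppresses the LDH release.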